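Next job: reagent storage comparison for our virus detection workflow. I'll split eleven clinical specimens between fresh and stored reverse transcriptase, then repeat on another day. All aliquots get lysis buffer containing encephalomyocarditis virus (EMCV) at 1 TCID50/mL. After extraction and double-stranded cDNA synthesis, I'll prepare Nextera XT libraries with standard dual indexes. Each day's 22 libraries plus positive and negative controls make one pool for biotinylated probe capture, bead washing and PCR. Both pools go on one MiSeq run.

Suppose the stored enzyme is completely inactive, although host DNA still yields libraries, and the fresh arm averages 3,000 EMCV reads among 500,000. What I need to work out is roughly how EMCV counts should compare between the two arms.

EMCV has an RNA genome, so it survives lysis and extraction in both arms but becomes a useful tagmentation substrate only after reverse transcription. With inactive enzyme, it remains RNA and is left behind, while host DNA becomes library. Any copying of RNA by the second-strand polymerase should be negligible.

Fresh-arm EMCV fragments can still acquire the wrong barcode. After capture, they are amplified together, where leftover index primers or template switching can exchange indexes. Standard combinatorial indexes let a single swap create another valid pair. MiSeq clustering adds comparatively little hopping, although combinations must be distinct across both pools.

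Each pool's fresh libraries supply about 33,000 EMCV reads. At a rough misassignment rate of 0.1–2%, spread over 24 libraries, each receives about 1–30 reads, unevenly according to shared indexes. Erasing the contrast would require nearly complete scrambling. An unusually EMCV-rich positive control could raise this background.

The stored arm should therefore show roughly a hundredfold or more reduction, typically a few to a few tens of reads against 3,000. Those traces would not demonstrate residual activity. Raw counts should be compared alongside normalized ones, because stored libraries may yield fewer total reads after capture. An EMCV-free library in each pool would gauge the background, since a spiked negative control cannot.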